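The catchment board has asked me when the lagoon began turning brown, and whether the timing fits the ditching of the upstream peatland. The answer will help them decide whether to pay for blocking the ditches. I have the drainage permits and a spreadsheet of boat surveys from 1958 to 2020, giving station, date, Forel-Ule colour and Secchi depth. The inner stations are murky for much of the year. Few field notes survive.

Any date I give them depends on the early crews having been able to record brown. The scale joins two sets, Forel (1-11, blue to green) and Ule (12-21, yellowish to brown). A crew with only the first would have written 11 or less, or nothing. I could end up blaming the ditches for the purchase of a second box of vials. A range check would pass those readings, and a changepoint test would date the step without explaining it.

Before screening outliers or opening the permits, I'll check whether any logs numbered the Ule set separately, convert those entries, and set remaining values outside 1-21 to missing.

Next I'll plot class counts by year, pooling stations that shared equipment, and list each year's maximum and its shares of blanks, 11s and readings of 12 or more. I'll repeat that for turbid samples, starting at Secchi depths of 2 m or less and adjusting the cutoff to where Ule classes are common in known full-scale years.

The deciding number is each year's expected Ule count, n × p. Here n is its number of turbid samples, and p is the share of comparable samples reaching 12 in full-scale years. If I expect many and find almost none, I'll treat the year as probably capped, documented or not. Heaped 11s or excess blanks would support that. It remains an inference, since green blooms can be turbid without reaching 12.

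I'll start the analysis where Ule classes appear consistently, ignoring isolated earlier appearances. Capped periods must go whole, because dropping only their murky samples biases them towards clear water.

Then I'll compare periods at matched Secchi depth, station and season. A ceiling lifting everywhere at once, with transparency unchanged, points to equipment. I'll report the trend with and without exclusion.

If too little remains, I'll analyse Secchi depth, though whole-metre readings may hide change. If the ditching falls within a capped period, I must tell the board that colour cannot settle the timing.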